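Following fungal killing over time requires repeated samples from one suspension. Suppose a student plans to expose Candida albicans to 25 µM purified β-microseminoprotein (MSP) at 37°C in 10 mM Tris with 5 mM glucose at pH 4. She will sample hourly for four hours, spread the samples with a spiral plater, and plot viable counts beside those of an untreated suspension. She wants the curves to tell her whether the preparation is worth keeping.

The experiment needs four curves. In addition to the untreated and MSP suspensions, prepare one with 25 µM EDTA and one with 25 µM each of EDTA and MSP. Start them all from the same culture and sample them on the same schedule.

The extra pair matters because purified MSP can show no killing in acidic, low-salt buffer and yet kill when EDTA is added. Frequent sampling and precise plating do not protect against this, since they only describe survival in the mixture supplied. Calcium is known to inhibit the protein, and a recipe without calcium is not necessarily free of metals. Even so, a response to EDTA does not establish that calcium was responsible.

At each time, subtract the log count for MSP plus EDTA from the log count for EDTA alone. This gives the log reduction beyond any effect of the chelator by itself. If EDTA alone kills, repeat at a lower dose. If nothing kills, verify the assay with active MSP, then examine the preparation's integrity. If only the combined treatment produces a falling curve, retain the preparation for work that permits EDTA and report the requirement.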